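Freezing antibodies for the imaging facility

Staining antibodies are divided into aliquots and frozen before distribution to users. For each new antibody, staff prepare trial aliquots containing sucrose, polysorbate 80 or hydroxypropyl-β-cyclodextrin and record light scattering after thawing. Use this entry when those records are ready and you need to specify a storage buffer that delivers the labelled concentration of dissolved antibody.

1. Do not approve a buffer because its trace is flat. Aggregates formed in the freezer give a constant signal once they stop growing.

2. Test polysorbate around 0.2–0.8 mM, and the others from well below 1 mM to tens or hundreds of millimolar. Small doses help some proteins, but dose alone cannot predict recovery.

3. Centrifuge thawed aliquots and compute 1 − A/A₀, where A is supernatant absorbance and A₀ is never-frozen absorbance. Choose a buffer giving zero loss. This step decides, because it measures how much antibody remains. Record the spin, as benchtop rotors may leave aggregates behind.

4. Use scattering slopes only to screen for growth, since they can rank additives differently from recovery.

5. Inspect the earliest radii for stationary micron-sized particles, which reveal prior damage. Avoid number weighting, which conceals them.

6. Examine the supernatant by sedimentation velocity or calorimetry, because soluble antibody may be associated or unfolded. Run a test stain too, as none of these measurements demonstrates binding.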